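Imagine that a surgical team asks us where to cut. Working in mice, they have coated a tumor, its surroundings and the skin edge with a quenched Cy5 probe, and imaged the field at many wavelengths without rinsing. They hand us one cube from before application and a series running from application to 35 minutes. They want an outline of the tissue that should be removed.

Your outline depends on what you threshold. Intact probe glows, so a puddle on healthy muscle can pass for tumor in a total Cy5 map. Would subtracting the first frame help? Only if that glow stayed constant, and puddles move.

Fortunately, intact probe may differ in spectrum. Measure it on skin just after application, and measure activated probe on tumor at its peak. Remove the corresponding autofluorescence from both. Take tissue and stage spectra from the untreated cube, keeping settings identical. Now fit each pixel as a nonnegative sum of those four fixed spectra. Subtract the pre-probe activated map, threshold the activated signal against known normal tissue, and check your outline by histology.

Why believe the separation? The peak-normalized probe spectra must differ beyond replicate scatter, skin must stay in the intact channel, and an inhibitor must suppress the tumor's rise. Support for this approach is still slim, so draw the boundary with and without the intact component. If the spectra match or their weights jump about, use one dye spectrum with baseline subtraction and an inhibitor control.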